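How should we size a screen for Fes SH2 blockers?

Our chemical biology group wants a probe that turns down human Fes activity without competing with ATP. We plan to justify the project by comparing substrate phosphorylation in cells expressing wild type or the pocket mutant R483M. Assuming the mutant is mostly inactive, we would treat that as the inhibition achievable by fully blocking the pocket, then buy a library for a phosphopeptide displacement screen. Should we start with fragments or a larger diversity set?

Hold off on either purchase, because R483M alone cannot tell you what a pocket blocker would do. Your estimate assumes that the mutant is inactive solely because it cannot bind.

The Fes SH2 domain also promotes catalysis by packing against the kinase domain. Disrupting that contact with E469K/E472K strongly reduces activity while sparing phosphopeptide affinity, and the compensating kinase mutation R609E brings activity nearly back to normal. R483M does eliminate binding, but it also perturbs the NMR signals of G463 and E469 on that contact surface in the free, isolated domain. This could reflect a weaker interface or just an innocuous change in local charge. If the interface is responsible, a compound could displace phosphopeptide perfectly and leave Fes active.

Here is how to test the premise.

1. Collect ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and R483M SH2 domains in the same conditions, without peptide. Map the per-residue differences onto the interface in active Fes. This shows how far the perturbation reaches, but gives no estimate of inhibition.
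2. Purify wild-type, R483M and E469K/E472K enzymes, and equalise both concentration and activation-loop phosphorylation.
3. Determine initial rates with a short unprimed substrate peptide and no SH2 ligand. This is the key comparison, and the double mutant confirms that a faulty contact is detectable.
4. Repeat with an added SH2-binding phosphopeptide that cannot be phosphorylated further. Ligand might stabilise the interface, but that coupling is unproven, so don't budget on it.

If R483M underperforms in step 3, the evidence favours a defect that simply blocking binding need not reproduce. Drop it as your benchmark and try another pocket substitution first. Commit the library money when you have a non-binding mutant that retains normal ligand-free catalysis and still lowers substrate phosphorylation in cells.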